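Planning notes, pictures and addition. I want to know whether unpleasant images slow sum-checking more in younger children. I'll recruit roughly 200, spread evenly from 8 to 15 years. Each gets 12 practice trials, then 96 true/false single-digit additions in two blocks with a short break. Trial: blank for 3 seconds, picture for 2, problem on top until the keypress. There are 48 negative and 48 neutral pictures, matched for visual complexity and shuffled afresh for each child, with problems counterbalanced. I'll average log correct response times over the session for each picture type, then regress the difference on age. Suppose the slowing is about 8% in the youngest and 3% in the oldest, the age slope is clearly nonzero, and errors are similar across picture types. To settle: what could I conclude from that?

Your comparison depends on negative and neutral trials being alike apart from the picture, so I would first consider when they occur. Practice and fatigue change response times, but fresh shuffling gives both picture types the same average position in the session. Those drifts should cancel, and taking logs also removes proportional differences in overall speed.

Habituation would not cancel, because it acts mainly on negative trials. Your average could therefore be smaller than the initial effect. To create the whole age difference, though, older children starting at 8% would have to lose most of their response early while younger children kept theirs. With 48 different unpleasant pictures in roughly 12 to 15 minutes, some fading is plausible, but such a sharp divergence is less likely. Even then, older children would really be less disrupted over the session. Comparing your two blocks would help describe that time course.

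You could conclude that unpleasant pictures slow sum-checking proportionally more in younger children, by about 8% versus 3% across a session like this. Similar error rates argue against a trade of speed for accuracy. The result would not tell you whether emotional control or arithmetic fluency accounts for the improvement.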